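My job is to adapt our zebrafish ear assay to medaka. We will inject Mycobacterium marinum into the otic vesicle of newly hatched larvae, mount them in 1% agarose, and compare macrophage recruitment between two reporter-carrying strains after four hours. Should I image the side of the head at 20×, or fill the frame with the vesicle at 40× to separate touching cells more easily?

The tighter frame assumes that responding cells finish their journey inside the target structure. Where they settle next to it instead, a close view discards part of the response for good.

In zebrafish, this depends on age. Recruited macrophages can be counted inside the vesicle at 3 dpf, but at 4 dpf they enter less readily and gather around it. The cause is unknown, so I can't translate those ages to medaka. I can only suspect that hatchlings might give low interior counts, masking a strain difference.

I'll take the 20× view and film a few larvae from one to five hours after injection, alongside mock-injected ones. That should show where the recruits stop. If they go in, an interior count will do at this stage. If they linger outside, I'll add a band extending to where infected and mock densities meet, fix its width, and compare vesicle-plus-band totals after subtracting each strain's mock mean.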